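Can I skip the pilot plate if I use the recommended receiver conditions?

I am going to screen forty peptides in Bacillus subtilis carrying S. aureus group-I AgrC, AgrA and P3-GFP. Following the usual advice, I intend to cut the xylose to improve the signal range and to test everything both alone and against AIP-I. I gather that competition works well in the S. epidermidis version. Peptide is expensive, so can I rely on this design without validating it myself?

No. The design is sensible, but both adjustments need checking in the S. aureus receiver.

At 1% xylose, its background is high, mainly through basal AgrA activity, and AIP-I gives only about a doubling. Less xylose is the first thing to try, but it may cost you sensitivity to inhibition. In B. subtilis carrying the whole S. aureus agr operon, dropping to 0.1% weakens most known inhibitors. The S. epidermidis window of over thirtyfold belongs to an entire setup, with different agr proteins, promoter, medium and inducer level.

Competition does reveal inhibitors in the S. epidermidis receiver, even those that activate alone. However, the native inhibitor AIP-III fails to inhibit that whole-operon strain, which makes its own AIP, so make sure it works in yours.

At each of a few xylose levels, compare uninduced cells, induced cells, and induced cells with AIP-I. Add AIP-III and another known inhibitor, each alone and with AIP-I. Screen where both activation and inhibition are clear, then confirm important calls in an S. aureus reporter. If no condition passes, screen in that native reporter instead.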